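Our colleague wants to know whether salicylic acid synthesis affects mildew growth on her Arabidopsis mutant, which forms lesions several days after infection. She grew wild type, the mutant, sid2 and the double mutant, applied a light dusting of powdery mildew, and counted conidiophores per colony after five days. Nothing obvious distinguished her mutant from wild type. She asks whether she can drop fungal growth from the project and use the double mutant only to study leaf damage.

That decision should wait. To learn whether resistance requires SID2, she first needs conditions that could reveal resistance in the single mutant. Her light dusting may have delayed necrosis past day five, leaving the fungus all the living tissue it needed.

She should inoculate all four genotypes together at about 100 conidia/mm² and collect on day seven, provided the single mutant has had lesions for roughly three days. She should stain leaves from at least ten plants per genotype with trypan blue, then count mature conidiophores in five random fields each, keeping dead and bare fields. Dividing by the area examined gives conidiophores/mm², which remains usable when colonies merge. A sparse set should run alongside to cover early growth, and the experiment needs an independent repeat.

She can then compare the mutant with wild type, and the double mutant with sid2. A reduction that disappears in the sid2 background would support a requirement for SID2. Even if the lesions disappear too, that would not prove that they cause the resistance.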